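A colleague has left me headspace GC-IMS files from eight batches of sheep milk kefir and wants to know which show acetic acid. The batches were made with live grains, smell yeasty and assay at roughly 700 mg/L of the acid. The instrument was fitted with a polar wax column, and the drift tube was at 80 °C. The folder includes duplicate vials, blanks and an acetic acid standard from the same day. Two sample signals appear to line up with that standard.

Before I label anything, I should ask whether something else could plausibly sit at the standard's position. Yeasty kefir can contain ethyl acetate and diacetyl, and on a 5%-phenyl column both elute early, close to acetic acid. On some instruments they imitate its peaks while the acid itself goes unseen. Findings differ between labs, so anyone using that phase should check with their own standards.

These files came from a wax column, though. That phase holds acetic acid strongly, so it emerges long after ethyl acetate, diacetyl and ethanol. The coelution behind the confusion is absent, and ordinary matching on retention and drift time is appropriate.

I will start by checking that the reactant ion peak is steady through the sequence, then express drift times relative to it. From the standard, I will record the acid's retention time and the positions of its monomer and any dimer.

Next I will inspect the blanks at those coordinates, since acids can carry over between injections. I will then overlay each kefir on the standard and require agreement in both dimensions within our usual tolerances. If the two signals are monomer and dimer, they should share a retention time. I will also confirm that the duplicate vials agree.

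Wherever a signal meets those criteria and stands clearly above the blank, I will label it acetic acid. Any batch without one gets the entry "not detected by GC-IMS", with its assay value beside it. Concentrations will come from the assay, because a single identification standard is not a calibration in kefir.

Finally, I will send my colleague the table with the column type, drift temperature and matching tolerances. Nothing here calls for a low-yeast comparison product or a hotter drift tube, so I can finish with the files I have.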